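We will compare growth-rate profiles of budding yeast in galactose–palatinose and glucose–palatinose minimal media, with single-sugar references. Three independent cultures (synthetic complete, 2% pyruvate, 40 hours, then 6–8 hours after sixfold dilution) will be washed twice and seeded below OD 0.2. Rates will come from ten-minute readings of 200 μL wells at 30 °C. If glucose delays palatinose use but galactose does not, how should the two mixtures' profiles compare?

The glucose–palatinose mixture should give two growth-rate peaks separated by a trough. Cells first grow at about the glucose-only rate, slow as glucose runs out and they induce palatinose transport and isomaltases, then recover on palatinose. If galactose imposes no such delay, the galactose–palatinose mixture should give one continuous growth phase, because the palatinose machinery can be induced while galactose is still being consumed.

Could the pyruvate pre-growth create a delay of its own and make a mixture look two-phased? Pyruvate is a non-fermentable carbon source that leaves the galactose and palatinose genes uninduced but free of glucose repression, so it gives neither sugar a head start. Two washes remove nearly all of it. Cells will need time to adjust to sugar, but that adjustment begins at inoculation and appears as an initial lag, which the single-sugar references will show. To produce a mid-curve pause, the inherited state would have to keep blocking palatinose use through several doublings, while growth dilutes the inherited proteins and metabolites. Both mixtures also start from the same cultures, so preparation alone would not explain a pause specific to glucose.

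The preparation therefore leaves the prediction intact. Plotting specific growth rate against time and against OD, we expect glucose–palatinose to show a distinct minimum near the density reached on that amount of glucose alone, followed by a second, usually lower, peak. Galactose–palatinose should show a single broad peak, perhaps with a shoulder as galactose is exhausted and the rate settles towards that on palatinose, but without a pronounced dip and recovery. That contrast, reproduced across the three cultures, will be read as glucose delaying palatinose use while galactose permits it.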